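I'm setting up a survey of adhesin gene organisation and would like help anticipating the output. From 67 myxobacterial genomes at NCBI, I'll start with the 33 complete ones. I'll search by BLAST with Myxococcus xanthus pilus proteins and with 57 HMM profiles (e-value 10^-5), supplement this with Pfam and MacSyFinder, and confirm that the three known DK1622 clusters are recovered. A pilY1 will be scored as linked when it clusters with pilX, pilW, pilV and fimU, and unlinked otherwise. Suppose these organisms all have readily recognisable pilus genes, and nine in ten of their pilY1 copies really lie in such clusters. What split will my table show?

For the table to be wrong despite recovery of all three DK1622 clusters, something would have to separate pilY1 from its partners, or hide them, only in the other genomes. Assembly breaks could do this, since a pilY1 near a contig end can lose its neighbours and be scored as unlinked, and the finished DK1622 sequence would give no warning. However, the 33 genomes being analysed are complete, so their gene neighbourhoods are intact. That concern applies only if the other 34 are added later.

A second possibility is a missed partner. Linkage requires all four minor pilin genes, which are short and often divergent, and finding them in DK1622 is an easy test because the queries come from the same species. If each were independently missed 5% of the time, about 81% of true clusters would be recovered whole, and the linked share would fall to roughly 73%. Here, though, the pilus genes are taken to be readily recognisable, and BLAST is backed by HMM profiles, Pfam and MacSyFinder. Misses should therefore be rare, and even a 1% rate per gene would lower the linked share only to about 86%.

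The unlinked class could also be inflated by unrelated proteins that share an accessory domain with PilY1, such as a von Willebrand factor A domain. Pulling the linked share down to 80% would take about one false hit for every eight real copies. That is unlikely when the Pfam results are available to confirm the characteristic C-terminal PilY1 beta-propeller domain.

The table should show close to 90% linked and 10% unlinked, counted per pilY1 copy. As a rough illustration, three copies per genome would give about 89 linked and 10 unlinked. The unlinked minority can be read as real gene organisation in these complete genomes.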